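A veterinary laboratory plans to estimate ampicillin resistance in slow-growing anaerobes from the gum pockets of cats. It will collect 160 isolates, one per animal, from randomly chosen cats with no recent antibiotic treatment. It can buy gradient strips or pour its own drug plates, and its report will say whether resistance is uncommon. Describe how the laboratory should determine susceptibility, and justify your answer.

The usual concern, that treatment failures and repeat samples will inflate the rate, is met by taking one isolate from each randomly chosen, untreated cat.

What remains is that a claim of rarity depends on the test's ability to recognise what it is counting. A shortcut that reads consistently low turns positives into negatives, and checking only its positives can never expose the loss. If strips behaved like that here, resistant isolates would be filed as susceptible and the report would be falsely reassuring.

There is reason to look. In fastidious anaerobes, penicillin strips can read below agar dilution and miss roughly half of the resistance, although the evidence is thin and the explanation unknown. Ampicillin is a related drug, but the bias cannot be assumed to carry over, since strips for some other drugs err in both directions.

The laboratory should therefore either use agar dilution throughout, or screen with strips and retest the susceptible isolates, all or a random sample, along with the resistant ones. The plates should hold doubling dilutions in Brucella agar with 5% sheep blood, hemin and vitamin K, and be read after 48 hours anaerobically against the same breakpoint. With a sample, the estimate is p + (1 − p)q, where p is the confirmed strip-resistant fraction and q is the fraction of retested susceptible isolates that prove resistant. Only that confirmed estimate can support the word "uncommon".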